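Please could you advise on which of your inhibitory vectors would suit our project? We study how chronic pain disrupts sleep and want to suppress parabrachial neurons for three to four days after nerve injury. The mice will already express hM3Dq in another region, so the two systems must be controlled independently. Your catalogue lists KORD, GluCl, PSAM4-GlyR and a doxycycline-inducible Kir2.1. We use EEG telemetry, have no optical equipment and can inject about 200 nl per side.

We recommend the doxycycline-inducible Kir2.1. It provides sustained hyperpolarisation, is independent of hM3Dq and avoids repeated injections that would disturb sleep. Its drawback is timing, as expression takes days to rise and fall.

Allow about three weeks after surgery. With a Tet-On design, start doxycycline two to three days before you need suppression, typically at 200 to 625 mg/kg in chow. Your 200 nl per side is reasonable, but check whether a separate transactivator vector must share that volume. Pilot the onset and uninduced leak, and give reporter-only controls the same diet, because doxycycline can affect inflammation and pain.

If suppression must begin within a day after injury, with none beforehand, GluCl is the better choice. One ivermectin dose of about 5 mg/kg i.p. acts for several days, although you need both subunits expressed and ivermectin-only controls for effects on sleep. Pilot that dose to confirm silencing and undisturbed control sleep, as the window appears narrow: 10 mg/kg can itself reduce sleep, while 2.5 mg/kg may be too little.

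PSAM4-GlyR with uPSEM792 offers faster onset, but requires repeated or continuous dosing and can excite some neurons, so verify inhibition in slices. KORD is a poor fit because salvinorin B acts for only about an hour.

If both your vectors are Cre-dependent, check for cross-expression. Please also include silenced sham-injury mice, since parabrachial inhibition can reduce arousal independently of pain.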